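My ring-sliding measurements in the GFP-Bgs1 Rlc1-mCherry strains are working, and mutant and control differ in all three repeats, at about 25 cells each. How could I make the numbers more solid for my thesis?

Three agreeing repeats are already a good basis, so I would tighten the analysis and check the tags.

1. Treat the repeat as your unit. Plot all cells colored by repeat, run a paired t-test on the three pairs of means, and report the difference with its 95% confidence interval.
2. Remeasure with filenames blinded, using fixed start and end points, such as ring completion and constriction onset.
3. Compare septum offsets by Calcofluor in mutant and control, each with and without the tags. GFP-Bgs1 partly suppresses sliding in pxl1Δ and possibly other ring mutants, so your difference may be an underestimate. Tagged Rlc1 can also alter sliding. If the untagged difference is larger, image with Bgs1 untagged for your main effect size.
4. Report displacement in micrometers and relative to cell length, along with time to constriction, because longer-lived rings can slide further.

If you can image more, decide beforehand on one or two further repeats with an independent isolate, which adds more than extra cells would.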